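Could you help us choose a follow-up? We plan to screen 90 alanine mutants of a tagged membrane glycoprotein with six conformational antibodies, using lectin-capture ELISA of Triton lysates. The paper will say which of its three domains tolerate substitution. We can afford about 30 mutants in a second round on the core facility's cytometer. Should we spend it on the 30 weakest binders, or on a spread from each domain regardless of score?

Consider which of your claims would rest on a single preparation of the protein. Apparent folding can depend on how a molecule is presented, and if only the failures get another examination, false passes have no way of coming to light.

Your claim of tolerance rests on the passes, and that is where lysate ELISA can mislead. Within one region it can flag just a small fraction of the mutants that cell staining flags, while agreeing well elsewhere. The reason is unproven, and we don't know how common this is. Retesting the weakest binders could give you excellent agreement and still leave a sensitive domain described as robust.

Take the spread, because good binding in lysate needs confirmation on membrane-associated protein before it means tolerance. Make sure that each domain contributes ELISA passes at conserved and buried positions. Stain fixed, permeabilized cells, with antibodies titrated into the linear range and wild type above five times background. Use the same rule in both assays, flagging adequately expressed mutants when every antibody falls below 50% of wild type after mock subtraction. Then compare domain by domain. Wherever passes reproducibly turn into failures, withhold the claim of tolerance, and describe any mutant you couldn't retest only as retaining binding after solubilization and lectin capture.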